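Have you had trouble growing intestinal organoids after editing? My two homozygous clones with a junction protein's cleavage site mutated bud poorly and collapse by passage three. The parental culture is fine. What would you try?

Poor growth after editing and cloning is common, but two clones failing alike makes me suspect the mutation. It may have damaged the protein, or the organoids may need cleavage to remodel junctions. Your parental culture never went through cloning, so it can't yet settle this.

I'd work through the causes in this order.

1. The substitution may impair the protein. At passage one or two, check abundance, junctional staining and partner binding, and sequence the cDNA. Resemblance to a knockout supports loss of function, even with normal staining. The fix is a gentler single substitution, tested for both function and protease resistance.

2. Cleavage may be required. Look for the fragment in parental organoids, then inhibit or delete the protease. If that reproduces the collapse, and a different resistant allele does too, you probably have a real phenotype. Healthy growth despite loss of the fragment points back to the substitution.

3. Cloning may have exhausted the cultures. Compare unedited or silently edited clones from the same procedure. If they also struggle, use fresh medium with extra Wnt, add 10 µM Y-27632 for two or three days after splitting, and passage large fragments at about 1:2. For mouse organoids, 3 µM CHIR99021 also helps. High Wnt makes them cystic, so compare budding only after withdrawing it.

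4. The clones may share an unwanted edit. A large deletion on one allele can masquerade as homozygosity, so run long-range PCR and a copy number assay. Rederive with another guide if either is abnormal.

Start with the genotype check and staining while you obtain matched controls. Freeze any early material now, and collect samples before collapse, since dying organoids lose their junctions whatever the cause.

If homozygotes still can't be maintained, introduce a doxycycline-inducible wild-type copy before editing. You can then expand healthy clones and withdraw doxycycline to watch the defect develop, with a rescue control built in.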